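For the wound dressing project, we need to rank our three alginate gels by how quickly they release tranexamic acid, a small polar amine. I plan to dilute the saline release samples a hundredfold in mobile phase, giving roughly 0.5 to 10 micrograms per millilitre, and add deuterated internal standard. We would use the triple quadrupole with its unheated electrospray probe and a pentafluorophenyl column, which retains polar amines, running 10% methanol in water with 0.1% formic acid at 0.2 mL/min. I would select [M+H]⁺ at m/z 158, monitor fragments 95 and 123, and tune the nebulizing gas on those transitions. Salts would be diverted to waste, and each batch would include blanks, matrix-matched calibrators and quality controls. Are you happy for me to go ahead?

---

Let's see what reaches the detector. The sample leaves the gel carrying tranexamic acid, saline, and probably some dissolved alginate and calcium. Assuming physiological saline, a hundredfold dilution leaves about 1.5 millimolar sodium chloride in essentially mobile phase, so the injection solvent should not distort the peak.

Could alginate come out in the acid and take drug with it? It can precipitate at low pH, but it is heavily diluted, and protonating it weakens its attraction for a small, very soluble amine. I don't see a convincing route to substantial loss there.

On the column, the drug is mostly positively charged, and the pentafluorophenyl phase should hold it while the salt front goes to waste. That removes most of the opportunity for sodium adducts and suppression. The three gels might shed different material, but the deuterated standard should elute with or very near the drug and experience much the same interference.

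Next comes the spray. A mostly aqueous eluent at 0.2 mL/min is harder to dry with an unheated probe, so you may lose some signal. Still, that flow is reasonable with gas assistance, you are tuning the gas on the actual transitions, and 0.5 micrograms per millilitre is plenty for a triple quadrupole. If anything, the top of your range, about 64 micromolar, could flatten the response. The internal standard largely compensates for that in the spray, and your calibrators would expose detector saturation.

The masses also fit. A molecular weight of 157 gives 158 on protonation, loss of ammonia and water gives 123, and further loss of carbon monoxide gives 95. Any fragmentation in the source should affect calibrators and samples alike. Drug carried into the next injection would appear in your blanks, and drift would appear in the quality controls.

None of these looks likely to change the order of your gels without being caught by what you already have. Yes, I'm confident in the method, so go ahead as planned.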